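A wheat grower would take plain compost to be a harmless control for added zinc. Yet plants lacking the zinc storage transporter MTP1 draw enough from compost to poison their flowers. Neither group sets grain, and a fertile baseline requires washed roots, sand and perlite, and very little zinc.

A modeller may likewise regard a receptor submitted alone to AlphaFold 3 as partner-free. The program can tuck the receptor's tail into the partner's cavity, probably propping it open. Each baseline can conceal an equivalent of the thing supposedly withheld.

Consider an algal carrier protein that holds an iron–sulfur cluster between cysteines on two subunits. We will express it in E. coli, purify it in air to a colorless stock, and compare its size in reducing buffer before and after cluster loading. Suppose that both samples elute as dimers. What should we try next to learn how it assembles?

When an addition changes nothing, ask whether the starting material already had a substitute, since an occupied system has little room to respond. Here the expression culture and buffers correspond to the compost. They may supply a colorless metal such as zinc, which, like the receptor's tail, could fill a site meant for something else. We would then conclude wrongly that pairing precedes cluster binding. For this protein that is only a suspicion, but its as-purified size cannot be called the apo size.

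Reductant leaves metal bridges intact, so incubate overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0. Compare with untreated protein at equal concentration. Also replace the bridging cysteines with alanines, checking folding by circular dichroism. A dimer surviving both mutation and verified metal removal probably has a real interface. If both give monomer, remove the chelator and restore the cluster anaerobically. A colored dimer from wild type alone then supports cluster-driven assembly.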